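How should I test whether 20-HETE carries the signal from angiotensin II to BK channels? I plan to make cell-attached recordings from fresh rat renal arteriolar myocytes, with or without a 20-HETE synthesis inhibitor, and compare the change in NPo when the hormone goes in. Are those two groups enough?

First you need an inhibition to block. Angiotensin II by itself leaves NPo flat in these cells, but lowers it roughly 90% once ionomycin holds calcium high.

In both groups, record baseline in saline containing 1.8 mM calcium, apply 1 µM ionomycin, then add 100 nM angiotensin II on top. Include time-matched vehicle cells for each group. Compute 1 − NPo(hormone plus ionomycin)/NPo(ionomycin). This won't establish what happens at physiological calcium, so frame your comparison as whether the synthesis inhibitor weakens inhibition at high calcium.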